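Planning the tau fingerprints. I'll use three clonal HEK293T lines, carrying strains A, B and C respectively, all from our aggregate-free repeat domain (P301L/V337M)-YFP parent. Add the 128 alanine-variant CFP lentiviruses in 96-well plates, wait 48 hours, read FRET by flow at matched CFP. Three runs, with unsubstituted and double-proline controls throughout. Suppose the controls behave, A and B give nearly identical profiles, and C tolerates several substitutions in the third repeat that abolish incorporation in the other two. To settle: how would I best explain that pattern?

Each variant reports whether an existing aggregate can recruit tau lacking one side chain, so the question is whether anything besides structure could produce C's tolerance.

Strain and clone are confounded, and clones can differ in expression, aggregate load and chaperone activity. However, all three share a parent, and you are matching CFP. A roughly twofold difference in template load should shift many variants together, including the unsubstituted control. To explain your result, it would have to lift a few third-repeat variants from background to substantial incorporation while leaving other defective variants unrescued. Side-chain packing provides that selectivity much more readily than a host quirk does.

Saturation could also flatter C, because a slowly incorporating variant might catch up with a control that has already plateaued. As rough estimates, lentiviral expression takes 12 to 24 hours to get going, leaving a day or more for incorporation, while recruitment onto existing aggregates takes hours. That could conceal a twofold slowdown. But going from near background to near plateau would probably need a tenfold or greater rate advantage, which should also rescue weak variants throughout the sequence. A localised difference argues against this. Template is unlikely to run out, since continuing tau-YFP synthesis sustains it through roughly daily divisions.

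The best explanation is that A and B share the same or a closely related core fold, while C has a different conformation in which those third-repeat side chains matter less. They are probably buried or make essential contacts in A and B, but are exposed, loosely packed or outside the core in C. If neighbouring substitutions still block incorporation in C, favour repacking of that segment, whereas a continuous tolerant stretch would suggest exclusion from the core. The scan does not give the atomic fold, and A and B could still differ in features it cannot sense.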